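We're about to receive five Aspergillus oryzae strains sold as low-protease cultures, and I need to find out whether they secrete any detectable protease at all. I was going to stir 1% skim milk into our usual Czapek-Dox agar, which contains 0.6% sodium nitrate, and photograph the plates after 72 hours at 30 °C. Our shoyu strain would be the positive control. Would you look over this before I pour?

Leave the nitrate out and let the 1% skim milk take its place. A weak producer can clear nitrate-free milk agar while making no halo on the recipe you propose. Switching to casein could miss it too.

Postpone the final photographs as well. A. oryzae spreads over its cleared zone at 30 °C, so a producer can look blank at 72 hours. Inoculate each strain, including the shoyu control, with 1,000 conidia. At 72 hours, ink the colony outlines on the dishes and store them all at 4 °C for 7 days. Then photograph them and measure across both the colony and the clearing. Milk plates need no developing reagent.

That hold is a serviceable starting point, with no demonstrated advantage over reading earlier or holding for another period. If the control fails to clear or colonies keep advancing in the cold, use a liquid assay instead.

Even a good run can miss very low activity. Count definite clearing as positive, and test culture supernatants from every remaining strain before reporting no detectable protease.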